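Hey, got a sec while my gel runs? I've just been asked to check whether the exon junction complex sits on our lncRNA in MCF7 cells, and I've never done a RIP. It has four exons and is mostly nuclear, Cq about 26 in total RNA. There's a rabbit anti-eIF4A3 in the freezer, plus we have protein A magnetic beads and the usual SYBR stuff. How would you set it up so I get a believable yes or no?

I'd do a native RIP from nuclear extract, comparing eIF4A3 with rabbit IgG in three independent preps. First, confirm by western that your antibody pulls down eIF4A3 and its partner Y14 or Magoh. Use a conformation-specific secondary, because eIF4A3 runs near the heavy chain.

- Isolate nuclei from about 10 million cells per IP. Lyse in 20 mM Tris pH 7.5, 150 mM NaCl, 2 mM MgCl2 and 0.5% NP-40 with RNase and protease inhibitors. Sonicate briefly, spin and save 5% as input.
- Add 5 µg of antibody on 30 µl of beads for two hours at 4°C, then wash five times with 300 mM NaCl buffer.
- Extract with TRIzol and glycogen, treat with DNase and reverse transcribe with random hexamers, including no-RT controls.
- Run two junction-spanning primer pairs for your lncRNA, a spliced positive such as GAS5, and an unspliced nuclear comparator such as NEAT1.

Plot percent input. I'd believe a yes if the lncRNA is consistently about fivefold over the same amplicon in IgG, ideally confirmed with a Y14 RIP. A no only counts if the positive works. Your lncRNA needn't beat NEAT1, because eIF4A3 can bind intronless RNAs weakly. That varies with transcript and protocol, so call NEAT1 a negative only if it sits near IgG and its recovery is unaffected by eIF4A3 knockdown.

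Check the pellet in your pilot, since nuclear lncRNAs often stay with chromatin. If yours does, crosslink with 0.1% formaldehyde for ten minutes, sonicate harder and reverse the crosslinks before extraction.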